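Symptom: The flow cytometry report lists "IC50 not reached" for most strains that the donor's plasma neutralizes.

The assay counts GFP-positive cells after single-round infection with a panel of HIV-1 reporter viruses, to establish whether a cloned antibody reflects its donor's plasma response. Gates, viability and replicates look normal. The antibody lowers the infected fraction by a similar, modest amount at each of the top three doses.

Likely cause: The antibody neutralizes only some particles. More antibody will not yield an IC50, although its specificity may match the plasma's.

Remedy: Fit plateau T, midpoint m and slope h freely. Rescore every strain at 20% absolute inhibition using IC20 = m × [20/(T − 20)]^(1/h), accepting repeatable, dose-dependent crossings within range. Require an irrelevant antibody to score nothing and weak neutralizers to remain narrow, raising the provisional cutoff if noise crosses it. Shared positives and a strong inverse Spearman correlation with plasma ID50 support a common target despite poor IC50 coverage.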